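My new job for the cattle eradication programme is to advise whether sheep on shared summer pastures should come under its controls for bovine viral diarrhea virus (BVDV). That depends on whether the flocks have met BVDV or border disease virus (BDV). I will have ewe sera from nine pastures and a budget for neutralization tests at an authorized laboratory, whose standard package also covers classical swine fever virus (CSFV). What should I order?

Most people would order the package and take the highest titer. But ewes six weeks or so into experimental infection with the Italian ovine pestivirus generally neutralize BDV better than genotype 1 CSFV, while neutralizing genotype 2 far more strongly. With genotype 1 alone, I could dismiss such flocks as BDV cases.

The pattern isn't established for older or mixed pasture infections. Still, I'll order endpoint titers including genotype 2 (Diepholz), and ideally the ovine virus, immediately. Where either greatly exceeds BDV and BVDV, I'll record "suspected CSFV-related" and ask the veterinary authority to exclude CSFV itself.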